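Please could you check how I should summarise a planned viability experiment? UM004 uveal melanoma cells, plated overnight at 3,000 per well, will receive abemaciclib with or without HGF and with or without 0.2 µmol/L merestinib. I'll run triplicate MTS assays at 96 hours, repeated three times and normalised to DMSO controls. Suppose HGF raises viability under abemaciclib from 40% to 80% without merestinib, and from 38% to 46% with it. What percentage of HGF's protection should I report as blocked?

MTS measures the total reducing activity of a well, so merestinib toxicity could lower the signal without blocking HGF. The wells lacking HGF show how large that effect is: merestinib moves viability from 40% to 38%, a relative loss of only 5%. If HGF's protection were untouched, the combination should read about 76–78%. Reaching 46% would require a nonspecific loss of over 40%, so added toxicity is a poor explanation.

Cells arrested by abemaciclib can also enlarge and remain metabolically active, making MTS overstate their number. This limits how literally the percentages translate into cell counts, but it does not change the calculation for the measured response.

HGF adds 80 − 40 = 40 percentage points without merestinib and 46 − 38 = 8 points with it. The fraction blocked is (40 − 8)/40, or 80%. Using fold changes, 2.00 versus 1.21, gives about 79% of the gain blocked, so the choice of scale barely matters.

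The appropriate summary is that 0.2 µmol/L merestinib blocked about 80% of HGF's protection against abemaciclib, measured by MTS at 96 hours. The percentage should be calculated within each of the three experiments and reported as a mean with its spread.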